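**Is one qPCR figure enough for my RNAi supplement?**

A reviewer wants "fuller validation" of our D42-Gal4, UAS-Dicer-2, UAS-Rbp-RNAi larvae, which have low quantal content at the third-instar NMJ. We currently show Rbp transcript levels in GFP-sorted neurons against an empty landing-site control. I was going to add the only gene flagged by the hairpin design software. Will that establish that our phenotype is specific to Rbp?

**Best answer**

Showing the target plus predicted off-targets is customary, but it overlooks functional partners that decline without any sequence match. With Rbp silenced, be prepared to lose around half the unc-13 message, with Unc-13A protein approaching direct-knockdown levels. Both cac and Rim can drop too. Any of these could reduce quantal content.

Make those three genes the centre of your figure, ideally beside an unc-13 RNAi comparison. Include GFP and Dicer-2, since equal GFP does not guarantee equal Dicer-2. Add a non-targeting hairpin at the same landing site, because an empty site cannot control for RNAi activity.

For each transcript, raise its per-cycle amplification factor to the power (control Ct − knockdown Ct), then normalize to the geometric mean of that quantity for stable references. Plot confidence intervals across biological replicates. An interval that still allows a 40% loss does not show preservation.

Follow up reductions with staining at Brp puncta, and tell the reviewer which components fell together. The mechanism is unproven, so check whether an Rbp mutant or independent hairpin reproduces the pattern.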